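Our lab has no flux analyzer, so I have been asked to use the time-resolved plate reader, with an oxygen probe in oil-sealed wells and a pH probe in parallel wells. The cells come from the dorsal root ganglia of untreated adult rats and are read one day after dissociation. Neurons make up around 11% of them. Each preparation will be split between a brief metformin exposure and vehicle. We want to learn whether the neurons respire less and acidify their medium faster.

Both probes report on the whole well, so whose metabolism will I see? Counting heads suggests that I must sort out the neurons first, particularly for pH. But these neurons dwarf their neighbors, which is probably why they can dominate acid output as well as oxygen use. Sorting adds handling and may lose the big ones. Support for skipping it is thin, so I want a control on our own reader.

Adhesion gives me one, because non-neuronal cells grip plain plastic and freshly plated neurons mostly do not.

1. I will clear myelin through 15% bovine serum albumin and plate without coating, in medium containing 10% serum and cytosine arabinoside.

2. Shortly after plating, I will wash the neurons from sister wells for each probe and condition. Staining a trial plate will tell me when and how often to wash.

3. After overnight culture, I will read washed and mixed wells together, at baseline and under stimulation, with matching additions and cell-free blanks.

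4. I will fix the cells and count NeuN and DAPI staining, making sure that washing left plenty of non-neuronal cells.

5. I will convert the signals to calibrated, blank-corrected rates. For each probe, the non-neuronal share is (washed rate / mixed rate) × (mixed-well non-neuronal count / washed-well non-neuronal count). If washed wells fall below detection, I will use the detection limit to set a ceiling.

6. If that share cannot plausibly account for the metformin response, mixed wells will do. If it can, I will enrich or attribute the response to the whole culture.

This remains an estimate, since stray neurons raise it, satellite glia may leave with the neurons, and isolated glia may change their behavior. For the drug comparison, I will pair conditions within each rat on one plate, divide by total nuclei, and check that neuronal proportions match.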